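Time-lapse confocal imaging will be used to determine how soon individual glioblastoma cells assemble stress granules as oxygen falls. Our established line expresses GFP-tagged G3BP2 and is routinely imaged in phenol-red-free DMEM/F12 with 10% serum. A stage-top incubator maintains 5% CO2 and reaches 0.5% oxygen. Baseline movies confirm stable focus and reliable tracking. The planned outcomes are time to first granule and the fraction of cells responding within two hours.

A cell that stays free of granules during hypoxia may be reflecting its medium, since sodium pyruvate can inhibit the response. DMEM/F12 has approximately 0.5 mM with or without phenol red. Movies made in our routine medium could therefore misclassify capable cells as nonresponders, however accurate the tracking.

The primary analysis will use dishes rinsed and transferred, an hour before oxygen is lowered, into pyruvate-free, high-glucose imaging DMEM with glutamine and 10% serum. Half the volume will be withdrawn just before gassing. Normoxic dishes will receive the same handling and illumination.

As the supporting evidence covers few cell lines, a preliminary run will cross both oxygen levels with three media: routine, pyruvate-free, and pyruvate-free with 1 mM added back. The last distinguishes pyruvate from other differences between formulations.

Onset will be timed from the first reading below 1% oxygen, and cells without granules will be censored at two hours. Dishes will then be fixed without delay to confirm TIAR in the foci. Results from three independent runs will be reported separately for each medium.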